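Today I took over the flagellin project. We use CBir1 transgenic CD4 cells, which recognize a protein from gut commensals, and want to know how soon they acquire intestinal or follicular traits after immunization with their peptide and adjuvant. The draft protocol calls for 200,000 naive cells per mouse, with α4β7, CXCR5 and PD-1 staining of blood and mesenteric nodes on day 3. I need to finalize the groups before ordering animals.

The essential step is to compare small and large transfers in the nodes on day 3. I would have guessed that abundant precursors compete and underexpress α4β7. Yet OT-II cells primed with intraperitoneal ovalbumin and poly(I:C) do the reverse: large transfers overstate early gut homing, and the distortion vanishes by day 5. The cause is unsettled, and that evidence comes from a single system, so I must find out whether CBir1 behaves likewise.

1. I will assign mice to 5,000, 50,000 or 200,000 cells, with the same peptide dose, adjuvant and route.

2. Each arm gets harvests on days 3 and 5. Agreement at the later time says nothing about the earlier one.

3. Early phenotyping will rely on mesenteric nodes. At the bottom dose, blood may contain only around a hundred donor cells per gram.

4. For α4β7+, CXCR5+ and double-positive cells, I will compute difference = high-dose percentage − low-dose percentage on each day. If the OT-II pattern holds, only α4β7 will show a clear early excess. To claim convergence, I want a narrow confidence interval around zero.

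5. I will weigh terminal blood and calculate, by subset where counts allow, relative egress = donor cells per gram of blood / donor cells in the nodes. Matching ratios would argue against changed exit, though tissue entry and survival contribute too. I have no grounds to presume that fewer cells leave faster or favor a follicular fate.

6. I will settle on the lowest input that yields usable counts. Should day 3 blood demand 200,000 cells, a 5,000-cell node group stays in the design, and any dose dependence goes in the report.

Two limits also belong in the protocol. CXCR5+PD-1+ cells can travel in lymph while being undetectable in blood, so following their exit may require lymph collection. Equal CXCR5 frequencies also would not establish that later germinal centers are equal.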